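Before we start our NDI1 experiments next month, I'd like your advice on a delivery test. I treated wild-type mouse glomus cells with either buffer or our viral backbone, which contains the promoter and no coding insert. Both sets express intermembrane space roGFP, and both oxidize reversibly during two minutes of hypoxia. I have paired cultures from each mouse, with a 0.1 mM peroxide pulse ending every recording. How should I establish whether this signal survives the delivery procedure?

A rushed interpretation might dismiss your oxidation signal as an NDI1 imitation of the native response. That becomes a concern once cells make the enzyme, because it faces the matrix and can push ROS upward there during hypoxia behind a normal-looking intermembrane space trace. Your backbone has no insert, so these cells still rely on complex I, and your current recordings suit the question.

Go ahead with a paired comparison. Correct both channels for background and divide the 400 nm signal by the 484 nm signal. For every cell, take the ratio at the end of hypoxia minus the resting ratio. Make sure the trace comes back after reoxygenation and responds to the peroxide pulse. Average within each culture, then calculate backbone minus buffer for each mouse and put a confidence interval on the mean difference.

If the treated cultures retain a positive response and that interval excludes a loss large enough to matter for your project, conclude that the signal survives delivery.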